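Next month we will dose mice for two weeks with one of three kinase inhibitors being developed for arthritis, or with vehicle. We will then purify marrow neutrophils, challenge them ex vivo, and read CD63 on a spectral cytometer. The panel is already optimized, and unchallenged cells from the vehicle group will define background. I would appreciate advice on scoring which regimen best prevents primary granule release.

Two additions on harvest day will make that comparison possible.

The more important is collecting supernatant for myeloperoxidase (MPO). A regimen that stops granule release entirely may still leave CD63 near half its challenged level, because other vesicles deliver it too. How much remains depends on the pathway, so cytometry alone could pick the wrong winner.

The other is an unchallenged aliquot from every mouse. Prolonged kinase inhibition may lower background CD63, making a normal response look blunted beside vehicle cells.

Incubate equal cell numbers with and without challenge for the same time, then cool and centrifuge them. Hold supernatants at −80°C with protease inhibitors until the MPO ELISA. Run your panel on unpermeabilized cells, excluding preparations with substantial death.

Each animal's response is its challenged value minus its unchallenged value. Its percent inhibition is 100 × (1 − response/mean vehicle response in that experiment). Judge regimens by MPO over at least three independent experiments, listing CD63 beside it.

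Support comes from only a few knockouts, so inspect your own baselines and verify disagreements with elastase.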